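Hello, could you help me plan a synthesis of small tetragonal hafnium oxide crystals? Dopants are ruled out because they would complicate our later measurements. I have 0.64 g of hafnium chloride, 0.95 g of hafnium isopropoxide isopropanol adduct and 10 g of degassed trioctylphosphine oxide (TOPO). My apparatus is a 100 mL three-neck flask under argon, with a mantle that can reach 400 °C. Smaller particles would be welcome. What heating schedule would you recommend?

The usual plan is to load everything, warm it gradually and cap the temperature to keep the crystals small. Unfortunately, this produces monoclinic rods, whose growth seems to begin before the flask reaches 340 °C.

Instead, let the solvent reach reaction temperature before it meets any hafnium. Anywhere from 340 to 390 °C is suitable. I suggest 390 °C, which preserves the tetragonal phase and makes the dots a little smaller.

Blend your two solids in a glovebox and carry them out in a sealed glass vessel that fits the flask. Once the TOPO is fully hot, stir hard and empty the vessel in one portion against flowing argon. Expect a burst of flammable, corrosive vapor, so shield the flask and vent it into the hood. Treat two hours as a provisional hold and take aliquots. Wash with acetone after cooling to about 80 °C.

Verify the phase by diffraction and the shape by low-dose TEM. If particles are twice as long as they are wide, check the temperature during addition.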